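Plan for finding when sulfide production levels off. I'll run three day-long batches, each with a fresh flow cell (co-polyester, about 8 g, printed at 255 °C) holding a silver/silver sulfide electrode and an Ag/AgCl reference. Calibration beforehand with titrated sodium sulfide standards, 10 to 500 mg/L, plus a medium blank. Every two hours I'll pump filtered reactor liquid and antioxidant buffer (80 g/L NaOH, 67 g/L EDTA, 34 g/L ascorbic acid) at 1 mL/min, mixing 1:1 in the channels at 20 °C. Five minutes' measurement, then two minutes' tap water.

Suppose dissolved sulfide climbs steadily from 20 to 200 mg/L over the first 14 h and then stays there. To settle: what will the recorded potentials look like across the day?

The potential should become about 29 mV more negative over the first 14 h, falling quickly at first and then more slowly, and stay flat for the rest of the day. All three batches should give the same shape, though their absolute potentials may differ a little.

The electrode responds to the logarithm of S²⁻ activity, with an ideal slope of about −29 mV per tenfold increase at 20 °C. Going from 20 to 200 mg/L is exactly tenfold and lies within the calibration range. Mixing 1:1 gives about 1 M NaOH before neutralisation, enough to overwhelm ordinary medium buffering and keep pH and ionic strength nearly constant. The dilution cancels when standards are run the same way.

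Relative to the first reading, I expect roughly −10 mV at 2 h, −16 at 4 h, −20 at 6 h, −23 at 8 h, −25 at 10 h, −27 at 12 h and −29 from 14 h onward.

Could the alkali damage the printed channels? Hydroxide does hydrolyse co-polyesters, but at 20 °C this is slow surface attack. Twelve or thirteen five-minute measurements add up to about an hour of contact, plus calibration, with a water rinse after each reading and a fresh cell for each batch. Opening a leak or appreciably changing the channels would take much longer exposure or hotter solution, so this should not affect the trace.

The last rising steps are only about 2 mV each because the response is logarithmic. I'll therefore convert the potentials to concentrations with each cell's calibration before locating the plateau. That plot should show a straight climb of about 13 mg/L per hour, levelling off at 200 mg/L at 14 h, to within about one sampling interval.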